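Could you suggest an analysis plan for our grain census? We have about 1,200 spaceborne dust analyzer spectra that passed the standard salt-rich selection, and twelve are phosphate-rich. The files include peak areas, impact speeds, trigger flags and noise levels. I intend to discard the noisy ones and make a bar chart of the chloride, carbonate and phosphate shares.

Split the counts by trigger flag before plotting. A recording set off by sodium ions misses the sodium peak, which phosphate grains seem to need to pass your selection. The other two subtypes get through on cluster peaks, and noise cuts cannot repair that imbalance.

If phosphate strongly favors impact triggering, build every bar from impact-triggered spectra only, denominator included. Where those make up a third of the class, expect the phosphate bar to roughly triple. Support for this explanation is limited, so search the rejected ion-triggered spectra for the missing phosphate grains.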